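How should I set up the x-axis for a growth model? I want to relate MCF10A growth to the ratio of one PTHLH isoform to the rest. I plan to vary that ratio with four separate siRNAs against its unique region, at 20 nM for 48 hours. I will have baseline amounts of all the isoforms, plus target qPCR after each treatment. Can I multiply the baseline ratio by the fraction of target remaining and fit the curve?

That calculation fixes the denominator, yet in MCF10A cells such siRNAs can increase or decrease the unmatched PTHLH isoforms. Their change is usually smaller than the target's, but it can differ between siRNAs and distort your curve. Use this instead:

New ratio = baseline ratio × target fold change ÷ fold change of the summed siblings.

If the target fell to a quarter while the siblings rose by half, the ratio would be a sixth of baseline, and you would have plotted a quarter. Quantify every expressed isoform after each siRNA, against non-targeting and mock controls, and fit to those measured ratios.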